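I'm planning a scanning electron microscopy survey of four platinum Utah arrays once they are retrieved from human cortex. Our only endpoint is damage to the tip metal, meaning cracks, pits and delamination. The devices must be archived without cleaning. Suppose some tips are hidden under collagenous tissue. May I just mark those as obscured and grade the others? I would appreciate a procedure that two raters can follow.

Yes, marking them as obscured is right. The identity of such tissue matters when someone reports it as fibrosis, because the covering on human explants can include native pia. That claim would call for comparing its vessels with a picture of the cortex before insertion. You are grading only metal. Pia and scar both hide it, and the entry on your score sheet would be the same for either.

1. Make a grid map for each array, using the wire bundle for orientation, so that every tip has a fixed address.

2. Fix and dry all four devices by the same procedure, and mount them without touching the shanks. Use low voltage or variable pressure to limit charging if they must stay uncoated.

3. Take an overview, then image every tip at consistent magnification, tilt and working distance. Backscattered electron images help here, since platinum appears much brighter than organic residue.

4. Agree in advance how much metal must be visible for a tip to be graded. Mark anything below that threshold as obscured by adherent tissue. Give snapped shanks their own category.

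5. Have both raters independently score cracking, pitting and delamination on the assessable tips, working from shared example images. Settle disagreements by joint review.

6. Calculate damage rates using only assessable tips. If an array had 100 tips, with 20 obscured and 16 of the remainder damaged, the rate would be 16 out of 80, or 20%. Never count a hidden tip as intact.

7. Present each array separately, with its map and its numbers of graded, obscured and broken tips, and state that the rates describe visible metal.

Go ahead with the survey on that basis, keeping a single obscured category for all tissue-covered tips.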